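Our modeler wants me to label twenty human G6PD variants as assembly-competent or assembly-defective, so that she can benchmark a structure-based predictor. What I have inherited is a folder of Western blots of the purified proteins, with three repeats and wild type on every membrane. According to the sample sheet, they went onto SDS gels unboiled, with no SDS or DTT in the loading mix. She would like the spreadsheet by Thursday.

Above all, I must assign excess slow dimer to the defective class. With this loading procedure, active G6PD largely separates into subunits, giving around 70% monomer. What stubbornly survives is the distorted, poorly functioning dimer associated with lost structural NADP+ binding. If I equated dimer with competence, I could invert the labels for the severest variants, and a good predictor would appear to fail.

That means going back to the images and splitting the 116 kDa region into top, middle and bottom bands. Using background-corrected values, I'll compute band / (top + middle + bottom + monomer) for all four. One-way ANOVA followed by Dunnett's test against wild type will show which variants have both more top band and less monomer. Those get a provisional defective label. The rest get "no defect seen on gel," because milder variants often pass for normal.

Findings elsewhere have been inconsistent, so before she treats my labels as truth, I'll test whether the flagged proteins really have low activity and lack tetramer on a sizing column.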